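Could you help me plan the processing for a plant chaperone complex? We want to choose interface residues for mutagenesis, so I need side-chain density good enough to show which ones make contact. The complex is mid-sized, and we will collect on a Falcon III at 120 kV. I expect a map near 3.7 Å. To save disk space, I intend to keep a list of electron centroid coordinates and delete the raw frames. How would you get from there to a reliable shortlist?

Please hold on to those frames, because a coordinate list discards the event shapes that can improve your map. Your detector was made for 300 kV. At 120 kV, around a quarter of its events occupy five pixels or more, and reducing them to centroids costs some of the fine detail that side chains need.

Begin by applying the gain correction, thresholding the sparse frames and labelling each connected patch as an event. Use sub-pixel centroids for patches of up to four pixels. For every bigger patch, count its pixels, N, and add 1/N to each.

Then feed these movies into motion correction, and redo defocus fitting, particle selection and alignment even if you already have a preliminary map. Simply swapping the new counts into an existing refinement buys about 0.1 Å at most. Repeating everything can buy about half an ångström for a particle like yours, which could matter at the resolution you expect.

Build your model into that final map, and shortlist the interface residues whose side chains have clear density.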